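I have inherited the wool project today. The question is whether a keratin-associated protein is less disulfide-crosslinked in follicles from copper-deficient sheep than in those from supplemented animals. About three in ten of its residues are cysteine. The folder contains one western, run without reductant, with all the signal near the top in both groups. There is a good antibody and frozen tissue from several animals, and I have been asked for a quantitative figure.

My first impulse is to repeat that blot with more animals and add reduced lanes. But one disulfide is enough to keep a subunit in an oligomer, so both groups could read as wholly oligomeric despite different crosslinking. Complete reduction would make them alike again. I need the range between, where lightly linked subunits should come loose first. With this much cysteine, our everyday reducing buffer may fall within that range.

1. I will extract without reductant and include 100 mM N-ethylmaleimide to limit new disulfides forming in the tube. If blocking alone gives a measurable mixture in non-reduced lanes, I can simply compare those.
2. Otherwise, I will split one extract per diet into SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol, working in the hood. These doses are an untested first guess.
3. Every tube gets the same protein concentration, the same time in reductant and ten minutes at 98°C, because an incomplete reaction depends on all three.
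4. I will load the diets next to each other at each dose. A ladder and a reductant-free negative control bring that to twelve lanes, with the control separating the zero pair from the rest to buffer diffusion. On this first gel, middle doses matter more than extra sheep.
5. I will transfer everything, wells included, and calculate oligomer/(monomer + dimer + oligomer) per lane.
6. I will fix a dose where the supplemented sample shows clear monomer and oligomer, then use it on separate extracts from the other animals.

Support for this approach is thin, so I want to see oligomer giving way to monomer as the dose climbs, with the groups ranked consistently wherever both forms appear. Pairs that are all oligomer or all monomer tell me nothing about the difference. The 30% lanes estimate total expression only if the oligomers collapse. My legend will say "resistance to reduction," since I am not measuring the oligomer fraction in a living follicle.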